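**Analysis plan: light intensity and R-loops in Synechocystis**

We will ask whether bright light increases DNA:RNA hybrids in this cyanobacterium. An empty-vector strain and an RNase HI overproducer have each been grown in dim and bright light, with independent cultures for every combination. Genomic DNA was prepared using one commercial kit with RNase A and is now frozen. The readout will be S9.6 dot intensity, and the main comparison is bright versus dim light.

**Primary outcome.** Each culture's hybrid score will be its intensity after RNase III minus its intensity after RNase III plus RNase H. No common background will be used.

**Rationale.** Untreated intensity may include double-stranded RNA that withstands RNase A and binds the antibody. This RNA can vary alongside R-loops, so a decrease in the overproducer cannot establish what was detected.

**Processing.** Paired 300 ng aliquots in RNase III buffer will each receive about 2 units of RNase III, with RNase H added to one. Three hours at 37°C will be followed by phenol/chloroform extraction and ethanol precipitation. Half of each will be spotted on a shared membrane.

**Quality control.** Pairs with appreciable signal after both enzymes will be repeated with longer digestion. Because we do not know the extent of RNA carryover in these preparations, a parallel enzyme-free aliquot will measure it.

**Interpretation.** Light conditions will be compared using hybrid scores alone, with suppression in the overproducer as secondary support. Conclusions will be semiquantitative and restricted to hybrids that persist through extraction.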